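Removing a gene tells you little unless conditions give it work to do. In minimal medium, the mould *Aspergillus fumigatus* decorates its proteins with similar sugars whether or not it has the enzyme Och1. In Sabouraud broth, Och1-dependent chains appear, probably because the gene is induced. The medium decides whether the mutant looks different.

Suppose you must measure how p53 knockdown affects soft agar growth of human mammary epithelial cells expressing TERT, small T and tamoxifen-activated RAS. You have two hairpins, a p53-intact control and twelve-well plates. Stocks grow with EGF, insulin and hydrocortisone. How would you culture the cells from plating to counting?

Reusing the everyday medium risks leaving the gene idle here too, so that its loss goes unnoticed.

| Part | Mould | Mammary cells |
|---|---|---|
| Factor | Och1 | p53 |
| Concealing condition | Minimal medium | Constant supplements |
| Probably missing | Inducing ingredient | Stress |
| False reading | Enzyme contributes nothing | Knockdown adds nothing |

The remedies run in opposite directions, since these cells need a temporarily poorer medium. Continuous EGF, insulin and hydrocortisone can let controls form colonies despite p53, and brief withdrawal lowers that background.

Wash the cells and plate with RAS induced, leaving all three supplements out of both agar layers and the overlay. Restore them on day 3, and count at about three weeks alongside continuously supplemented wells.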